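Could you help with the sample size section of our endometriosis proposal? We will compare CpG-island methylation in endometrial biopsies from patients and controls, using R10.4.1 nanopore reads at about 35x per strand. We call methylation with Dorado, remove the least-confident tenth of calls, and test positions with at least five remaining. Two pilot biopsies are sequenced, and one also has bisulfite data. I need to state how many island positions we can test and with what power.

Pencil in a loss of roughly a tenth of island positions beyond those with too few reads. A model based on mean depth will predict almost none, but rejected calls pile up at certain sites, probably because the caller finds them ambiguous in nearly every read. That allowance rests on thin evidence, so replace it with your pilot counts.

1. Set one confidence cutoff for the whole genome. Keeping strands as you will analyze them, tabulate total calls N and retained calls V per position.
2. Divide the number of island positions with N ≥ 5 and V < 5 by the number of all island positions. This is your loss to filtering. List those with N < 5 separately.
3. Base power on the observed island values of V, treating anything below five as untestable.
4. Plan a second analysis excluding survivors with (N − V)/N above 0.10, which can be less reliable.
5. Look up lost, excluded and remaining positions separately in the bisulfite data. Unmethylated sites seem to vanish more often, which could inflate your island averages.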